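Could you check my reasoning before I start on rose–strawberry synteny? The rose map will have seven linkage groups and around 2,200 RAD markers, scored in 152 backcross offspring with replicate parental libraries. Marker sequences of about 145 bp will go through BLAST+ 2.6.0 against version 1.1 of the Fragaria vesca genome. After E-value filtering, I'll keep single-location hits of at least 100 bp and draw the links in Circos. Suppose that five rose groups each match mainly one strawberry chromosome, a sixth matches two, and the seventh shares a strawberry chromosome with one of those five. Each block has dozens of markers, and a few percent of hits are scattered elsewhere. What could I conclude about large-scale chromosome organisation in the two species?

Dozens of uniquely placed markers per block give a strong signal, and a few percent of scattered hits is expected from paralogues, small transpositions and misplaced sequence. Could the older strawberry assembly be responsible? Its scaffolds were anchored to a genetic map, so its errors mostly affect local order, orientation or individual scaffolds. Producing your pattern would require much of a chromosome to be assigned to the wrong linkage group, which is very unlikely.

You could conclude that rose and strawberry have largely conserved chromosome-scale synteny, with two major differences: one rose chromosome corresponds to two strawberry chromosomes, and one strawberry chromosome to two rose chromosomes. This fits fusion, fission or translocation events that leave both with seven.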